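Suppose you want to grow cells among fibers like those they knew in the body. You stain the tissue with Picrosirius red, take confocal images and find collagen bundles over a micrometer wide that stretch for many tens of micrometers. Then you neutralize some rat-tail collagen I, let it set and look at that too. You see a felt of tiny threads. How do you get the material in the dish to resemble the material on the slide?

Add 8 kDa polyethylene glycol, or PEG, at 100% fractional volume occupancy, and gel at 37 °C. You may have learned to enlarge fibers at 4 °C, but expect less from cold than from crowding. You may also predict that crowding creates more nuclei and a finer mesh. At this occupancy, however, fibers grow longer and thicker.

Polymer size is your dial. With occupancy fixed, 8 kDa gives perimysium-like bundles, 35 to 300 kDa gives something intermediate, and 1000 kDa gives short, kidney-like microfibers. Rising viscosity may explain that order. With no crowder you get the finest fibers, like those of marrow.

Begin with your tissue's fiber widths and lengths, and pick the size accordingly. Next, calculate milligrams of PEG per milliliter as occupancy × M / (2.52 × R³). Occupancy here is one, M is grams per mole, and R is the hydrodynamic radius in nanometers. For 8 kDa, assuming 2.5 nm, you get about 200. Because the radius is cubed, try a range around that figure.

Prepare twice that concentration in PBS. Bring collagen to pH 7.5 at 2.25 mg/mL, and mix the two one to one. Any cells to be embedded go in now. Cast, keep at 37 °C for an hour, and give two PBS washes before medium and surface seeding. Alongside, make a fine-fibered control using osmotically matched 400 Da PEG.

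Then take confocal reflectance images and put gel and tissue through the same ridge detection. Long fibers will run out of view, and the thinnest will be unresolved. If yours are too big, move up in PEG size at constant occupancy. Test stiffness as well, because cells may be responding to a roughly fivefold rise.

Finally, this knowledge comes from a single laboratory. Do not extend it to low occupancy or other crowders, or assume you have reproduced tissue density and alignment.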